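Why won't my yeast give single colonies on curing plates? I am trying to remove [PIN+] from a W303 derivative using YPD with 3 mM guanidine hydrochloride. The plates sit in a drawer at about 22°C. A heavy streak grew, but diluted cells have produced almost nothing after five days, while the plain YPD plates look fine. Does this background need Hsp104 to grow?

Repeat the plating at 30°C. Around 22°C, the normally mild 3 mM dose can block even wild-type colonies, and diluted cells suffer more than streaks. That does not demonstrate a need for Hsp104.

If you must stay cool, spot dilutions of your strain and wild type on 0, 0.5, 1, 2 and 3 mM at that temperature. Choose the highest dose that reliably gives single colonies. Evidence is sparse and no cold dose is validated, so passage a prion reporter on it and confirm curing on drug-free medium.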